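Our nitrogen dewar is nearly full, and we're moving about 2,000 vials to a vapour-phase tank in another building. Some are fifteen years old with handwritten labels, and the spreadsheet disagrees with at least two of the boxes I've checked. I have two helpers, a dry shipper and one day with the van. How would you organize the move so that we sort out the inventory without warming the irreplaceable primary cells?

I'd move the boxes intact on van day and reconcile the vials afterwards, because checking 2,000 labels against the clock is how cells get warmed.

- Beforehand, have the new tank cold, with its alarm tested and rack positions assigned. Charge the dry shipper for at least 24 hours and check how many boxes fit. You have 20 to 25 boxes, so borrow more shippers if the trips won't fit into the day.
- On the day, put one person at each tank and one with the shipper, logging each box's number, origin and destination. Keep transfers under about 30 seconds.
- Send a replaceable box first as a rehearsal, then split each irreplaceable line between trips.
- Afterwards, work through one box at a time in vapour above liquid nitrogen in a foam tub, staying below −150 °C. Use precooled forceps, photograph each label, and have a helper record its position. Put doubtful vials in a quarantine box until they're identified.

Wear face shields and cryogenic gloves, since vials stored in liquid can burst on warming. Work with good ventilation, and secure the shipper upright, separate from the passengers.

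Keep the old dewar filled until the audit is finished. If time runs out, leave the remainder there rather than moving it on dry ice.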